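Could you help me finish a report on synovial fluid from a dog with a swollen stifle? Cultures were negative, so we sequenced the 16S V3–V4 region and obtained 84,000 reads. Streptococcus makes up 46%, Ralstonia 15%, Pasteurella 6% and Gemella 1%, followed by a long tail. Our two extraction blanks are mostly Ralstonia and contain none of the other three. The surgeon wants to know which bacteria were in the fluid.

I would let Ralstonia set the reporting limit. Simply crossing off the blank taxa is unsafe, because most reagent species supply at most about one template per reaction and land in tubes at random.

First, divide each blank extract into separate PCRs and confirm that Ralstonia consistently dominates. Drop clusters under 50 reads, list each blank's five leading contaminants, and see which of them is highest in the fluid. Assuming that is Ralstonia, your boundaries are 15% and 0.2 × 15% = 3%.

Streptococcus clears the upper boundary, so report it. Pasteurella lies between the two, so write "likely present", provided it stays absent from all blanks. Leave out Gemella and everything else under 3%. These could be real, but you cannot tell them from background.

If the blanks disagree, measure load by qPCR. With a low load, run replicate PCRs of the fluid and keep only repeatable taxa that the controls do not account for.

Tell the surgeon that none of this excludes bacteria picked up during the joint tap.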